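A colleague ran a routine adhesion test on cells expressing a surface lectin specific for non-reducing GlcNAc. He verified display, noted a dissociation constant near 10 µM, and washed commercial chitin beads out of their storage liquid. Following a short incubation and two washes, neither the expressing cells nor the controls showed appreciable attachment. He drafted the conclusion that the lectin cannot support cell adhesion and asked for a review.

That conclusion would blame the protein for what may be a shortage of ligand. This lectin cannot grip the middle of a chain, and the single non-reducing end may lie inside crystalline material. Abundant display provides avidity only when several ends are accessible beneath one cell. Washing creates none, and calculating total ends would not reveal how many are exposed.

He should repeat the test on partially digested beads. A mixture of endo- and exochitinases is suitable, with the internal cuts generating fresh ends. He should run a digestion time course, wash each sample free of soluble sugars, and select the earliest point at which intact beads distinguish expressing cells from controls. Untreated beads belong in the same experiment, with both cell types.

For each combination, he should calculate attached/(attached + free) over about ten comparable fields, recognizing that washed-away cells are excluded. Specific attachment appearing after digestion would overturn his draft. He should still describe end exposure as an inference, since this assay does not measure it and experience with the remedy is narrow.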